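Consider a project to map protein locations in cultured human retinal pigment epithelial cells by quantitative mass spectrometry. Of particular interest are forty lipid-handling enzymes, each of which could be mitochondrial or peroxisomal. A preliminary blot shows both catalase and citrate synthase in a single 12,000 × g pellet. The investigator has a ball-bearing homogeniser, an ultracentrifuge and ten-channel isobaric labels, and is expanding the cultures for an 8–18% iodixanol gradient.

Pilot finely stepped differential centrifugation first. Organelles that share a pellet can still have distinct distributions across many pellets, which is all that profiling needs. Sedimentation rate scales as diameter² × (particle density − medium density), so a mitochondrion twice as wide as a peroxisome pellets about four times faster. This probably explains why pelleting can resolve them better than a light equilibrium gradient, which sorts by density alone.

Lyse gently in isotonic, detergent-free sucrose and clear at 200 × g. Collect nine pellets at increasing force, ending near 120,000 × g, and keep the supernatant. Quantify each replicate's ten fractions in one multiplex, then normalise every profile to sum to one. Divide the mean Euclidean distance between two marker sets by the mean distance within each in turn. Ratios near one indicate poor separation, which is likeliest for peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion.

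The evidence is narrow and laboratories differ. In mouse liver, denser iodixanol gradients work well after pelleting, with peroxisomes banding denser than mitochondria. Confirm your own marker profiles before scaling up.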